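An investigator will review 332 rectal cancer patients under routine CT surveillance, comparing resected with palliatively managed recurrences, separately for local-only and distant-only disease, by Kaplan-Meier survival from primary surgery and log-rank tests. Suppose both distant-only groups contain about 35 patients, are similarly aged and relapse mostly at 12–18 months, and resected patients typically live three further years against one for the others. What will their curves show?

Survival from primary surgery is the time to recurrence plus the time lived afterwards. Relapse at roughly 15 months therefore puts typical death near 27 months with palliation and 51 months with resection.

If this comparison proved misleading despite matching ages and surveillance, one suspect would be the time before recurrence. However, relapse timing would have to differ by about two years to create or erase this gap. Both groups mostly relapse within the same six-month window, so it cannot plausibly do either.

The step that those similarities cannot check is selection for surgery. Patients with few, resectable metastases and good fitness would probably live longer anyway. This could explain a substantial part of the gap, although it affects the causal interpretation without altering the expected curves.

Both distant-only curves should stay near 100% through the first year and then separate clearly. The palliative curve will fall steeply to a median of roughly 24–30 months, while the resected curve will decline later, reaching its median at roughly 48–54 months. With about 35 patients per group and adequate follow-up, the log-rank test will probably be significant. This shows longer survival among resected patients, without establishing how much resection itself caused.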